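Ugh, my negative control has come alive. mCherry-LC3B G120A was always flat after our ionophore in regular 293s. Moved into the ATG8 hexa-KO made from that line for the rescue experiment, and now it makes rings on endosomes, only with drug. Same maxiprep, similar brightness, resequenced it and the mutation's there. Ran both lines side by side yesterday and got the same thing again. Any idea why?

My best bet is that G120A is still unlipidated, but now binds a protein on those endosomes. Its docking site for LC3-interacting regions (LIRs) is intact. In parental cells, endogenous ATG8s get lipidated there and may outcompete it for partners, whereas in the hexa-KO it has them to itself. So a flat G120A in regular 293s doesn't establish that recruitment needs lipidation.

I'd consider these causes, in order:

1. It has lost its competitors. This is plausible but unproven, so coexpress untagged wild-type LC3B or GABARAP, which should suppress the rings. Also add F52A/L53A to G120A to disrupt LIR binding. If the rings vanish at matched expression, that's your new negative control.

2. The knockout has more to bind. ATG8 loss lets p62 and related receptors accumulate and may worsen membrane damage, so the same docking mutations should help. Stain both lines for p62, ubiquitin and galectin-3, with and without drug. If only the knockout turns galectin-positive, lower the dose or shorten treatment. If p62 coats the rings, try knocking it down.

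3. There is some residual conjugation. This is unlikely, and mainly worth considering if your construct ends at residue 120, bypassing ATG4 cleavage. Look for a drug-induced mCherry-LC3B-II band beside a wild-type control, and switch to a construct ending at residue 119 if you find one.

For the quickest answer, put wild type, G120A, G120A/F52A/L53A and mCherry alone into both lines, with and without drug, and blot parallel wells. Run the gel long, because the lipidation shift is small on a tagged protein. Bleach a few rings while you're imaging, too: recovery within seconds favors binding, although slow recovery doesn't prove lipidation.

If the triple mutant still makes rings and mCherry doesn't, knock out ATG7 in the hexa-KO. Anything that survives is independent of conjugation.

Your rescue experiment is still workable, but score it by lipidation and a functional readout, since rings alone won't establish conjugation in this background. Keep plain G120A in the panel, as it tells you whether unlipidated LC3B can rescue.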